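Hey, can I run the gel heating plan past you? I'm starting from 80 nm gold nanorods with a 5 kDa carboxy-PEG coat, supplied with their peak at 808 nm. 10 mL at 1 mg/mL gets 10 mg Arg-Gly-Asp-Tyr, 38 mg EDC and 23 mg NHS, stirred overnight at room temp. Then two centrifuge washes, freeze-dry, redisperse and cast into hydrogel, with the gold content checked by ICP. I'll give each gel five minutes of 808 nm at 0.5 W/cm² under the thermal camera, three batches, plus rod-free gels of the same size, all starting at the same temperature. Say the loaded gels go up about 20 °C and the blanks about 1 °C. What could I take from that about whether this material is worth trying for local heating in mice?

The coupling and freeze-drying could clump some rods or move their peak away from 808 nm, so I wondered whether you'd lose heating along the way. But you're measuring the finished gel at the wavelength you'll use, so any such loss is already included in the 20 °C. A shift would mean you're getting less heat per milligram of gold than you might, without making the measured rise any less real.

The matched blanks show that the gel and water account for only about 1 °C, leaving roughly 19 °C from the rods. Three batches with ICP will tell you how reproducible that is for a given loading.

Tissue will attenuate the light and blood flow will carry heat away, so expect a smaller rise in a mouse. Still, you only need roughly 5–8 °C above body temperature for mild hyperthermia, or about 13 °C to approach ablation. So yes, it's worth trying for local heating at a superficial site, adjusting the laser power against the temperature you measure there.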